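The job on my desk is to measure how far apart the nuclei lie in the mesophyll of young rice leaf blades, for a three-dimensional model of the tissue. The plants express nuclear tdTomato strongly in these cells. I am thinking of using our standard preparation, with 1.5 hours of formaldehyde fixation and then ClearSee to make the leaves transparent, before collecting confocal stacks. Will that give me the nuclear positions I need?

The usual approach is to give every reporter the same brief fixation before clearing, and its flaw is that some fluorescent proteins end up nearly invisible. In rice leaf blade mesophyll, nuclear mClover3 requires a scraped surface and three hours of fixation. Nuclear mNeonGreen hardly shows there even after scraping or overnight fixation, and has to be viewed live. Missing nuclei would inflate my distances.

My plants, however, carry well-expressed nuclear tdTomato, and I am looking at rice mesophyll. That very combination stays bright after 1.5 hours of fixation and ClearSee, as do nuclear mTurquoise2 and mKOκ in the same cells. The standard preparation is right for this job, and leaving the surface unscraped also keeps the outer mesophyll that my model needs.

My bench sequence will be as follows.

1. I will make fresh 4% formaldehyde from paraformaldehyde, add Silwet L-77 to 0.1% and submerge 5 mm leaf segments in it.
2. I will fix them for 1.5 hours at room temperature under vacuum, cycling the vacuum off and on five times to begin with and then at 15-minute intervals.
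3. I will wash them in two changes of phosphate-buffered saline, allowing one minute per change.
4. I will move them to ClearSee, containing 10% xylitol, 15% sodium deoxycholate and 25% urea, all w/v, and keep them gently moving at room temperature.
5. I will change that solution every one to three days. The usable range is four days to four weeks, and these young blades need only four days.

After that I will collect stacks through the mesophyll, mark the centre of each fluorescent nucleus and calculate the distance to its nearest neighbour in three dimensions. I will fix the leaves on Monday and book the confocal microscope for Friday.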